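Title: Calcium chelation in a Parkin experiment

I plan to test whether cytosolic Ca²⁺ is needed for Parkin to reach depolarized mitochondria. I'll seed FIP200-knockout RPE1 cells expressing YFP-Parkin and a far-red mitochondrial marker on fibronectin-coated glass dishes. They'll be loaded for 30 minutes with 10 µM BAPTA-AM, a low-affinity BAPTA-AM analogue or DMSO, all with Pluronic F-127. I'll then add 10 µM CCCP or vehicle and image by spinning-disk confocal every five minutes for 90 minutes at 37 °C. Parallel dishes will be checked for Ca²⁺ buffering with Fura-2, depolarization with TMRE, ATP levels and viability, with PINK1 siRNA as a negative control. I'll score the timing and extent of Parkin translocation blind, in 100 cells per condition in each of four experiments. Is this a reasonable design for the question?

The first thing to ask is whether BAPTA-AM could stop Parkin for reasons unrelated to calcium. Ester loading releases formaldehyde and concentrates the chelator inside cells, where it can disturb glycolysis. That matters because CCCP leaves cells dependent on glycolytic ATP, which they need to make PINK1 and phosphorylate ubiquitin. However, the low-affinity analogue shares the loading chemistry and much of the structure, and we are measuring ATP and viability. Those controls should expose a nonspecific block.

Next, do these cells load properly? AM esters rely on intracellular esterases and on retention, and RPE1 cells can pump out some hydrophobic compounds. Poor loading could make calcium look dispensable, but the Fura-2 dishes test buffering directly. Because they run in parallel, Fura-2 adds no buffering to the cells we score. TMRE likewise tells us whether CCCP still depolarizes mitochondria after chelator treatment.

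The knockout deserves a look, since the usual Parkin assay uses cells with intact autophagy. FIP200 is needed to initiate the autophagosome, which happens downstream of PINK1 accumulation, ubiquitin phosphorylation and Parkin binding. Translocation should therefore persist, and losing it to later mitochondrial clearance is not a concern. The DMSO plus CCCP dishes will demonstrate recruitment in this background, while PINK1 siRNA confirms that it follows the expected pathway. Overexpressed Parkin might mask a modest requirement in an endpoint assay, but five-minute imaging over 90 minutes should reveal a meaningful delay. YFP can dim as CCCP acidifies the cytosol, yet we are scoring redistribution against a separate mitochondrial marker, so that is unlikely to mislead us.

I would go ahead as planned, and I am fairly confident that the main risks are covered. If BAPTA impairs recruitment while the analogue does not, with ATP and depolarization comparable, we have good support for a calcium requirement. If recruitment is unchanged despite verified buffering, a rise in bulk cytosolic calcium is probably unnecessary in these cells, although very local calcium signals would remain possible.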